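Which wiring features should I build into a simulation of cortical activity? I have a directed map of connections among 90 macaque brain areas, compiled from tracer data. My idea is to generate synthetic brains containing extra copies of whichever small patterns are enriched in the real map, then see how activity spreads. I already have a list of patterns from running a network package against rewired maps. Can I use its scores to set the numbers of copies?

A pattern can take a larger share of a network's subgraphs without having more copies, because rewiring changes the total number of connected subgraphs. Many packages score that share. Your simulation adds copies, so retest using counts, keeping shares for comparison.

The scores may also be unstable. Each rewired map normally descends from the previous one, and a long run can explore too narrowly, overstating significance. You could end up simulating an accident of the seed.

Launch four or more independently seeded runs and retain all counts. Check that distributions, means, standard deviations and verdicts match. Otherwise, increase the initial and intervening swaps, and set aside patterns that never settle. How often this affects brain maps is unknown, so these reruns are your check.

With b of N maps matching or exceeding your count, use (b + 1)/(N + 1) and a Bonferroni correction. Distrust probabilities below roughly (1 + 2Σρ)/N, where Σρ sums the lag autocorrelations. Group strongly correlated patterns, then set simulation targets from the observed counts and fold enrichments of those that replicate.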